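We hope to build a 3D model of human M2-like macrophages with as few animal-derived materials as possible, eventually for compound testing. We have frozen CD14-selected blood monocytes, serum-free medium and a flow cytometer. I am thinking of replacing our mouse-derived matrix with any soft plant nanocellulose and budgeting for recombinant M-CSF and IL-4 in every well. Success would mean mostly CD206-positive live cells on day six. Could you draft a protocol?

Choose phosphorylated nanocellulose specifically. It induces CD206 without added cytokines, comparably to M-CSF plus IL-4 on plastic, so treating all gels as passive supports could cost you needless reagents.

Begin with autoclaved 0.5% (w/v) birch gel with about 0.84 mmol/g phosphate and a storage modulus of 0.1–0.2 kPa. This recipe works, though it may not be the optimum. Add one part 10× PBS to 19 parts gel, then one part concentrated cells to 20 parts buffered gel, aiming for 2 million cells per mL. Dispense 40–50 µL per well of a 96-well plate and top up to 200 µL with serum-free MammoCult containing 4 µg/mL heparin. The proliferation supplement can be 1% instead of 10% with comparable expression. Add 100 µL of medium on day three.

For about three donors, also seed 100,000 cells per well on plastic. Leave one set untreated, and give another 50 ng/mL M-CSF initially and 20 ng/mL IL-4 on day three. On day six, remove the medium and digest each gel with 100 µL of 5 mg/mL cellulase for one hour at 37 °C. Measure live yield and CD206, comparing within donors because brightness varies widely.

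Heparin is usually animal-derived, and the effect has yet to be shown without it, so test any omission side by side and check the supplement's origin too. Describe the cells as M2-like, since suppressive activity remains unproven.

Why should one cellulose gel do this when another does not? The surface groups are the probable reason. At similar charge and stiffness, phosphate gives roughly four positive cells in five, while carboxylate and sulfate appear to give fewer than half. Solids content and impurities have not been ruled out, which is why every new preparation needs checking.

Build the model on your lot if it supplies enough live cells, clearly beats untreated plastic and approaches the cytokine wells. If it fails, change lots or retain the cytokines.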